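A fly geneticist would naturally assume that a long-accepted null allele makes no protein. The classic deletion in the engulfment receptor Draper leaves some, however, which probably explains why neurons are still pruned almost normally. The mild defect falsely suggests a backup receptor, whereas a coding null disrupts pruning consistently.

Similarly, researchers measuring a phosphatase reporter in mice suppress the native enzymes with heat and an inhibitor. In kidney, an unidentified enzyme can withstand both, making the reporter seem active in the wrong organ. In each case, something presumed silent still contributes.

**Exercise**

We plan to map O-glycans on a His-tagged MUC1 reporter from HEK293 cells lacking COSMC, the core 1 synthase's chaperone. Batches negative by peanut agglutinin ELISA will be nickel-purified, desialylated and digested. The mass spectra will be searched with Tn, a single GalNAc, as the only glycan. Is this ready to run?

**Solution**

The analysis presumes that an impaired enzyme does nothing, although impairment often spares some activity. COSMC loss resembles the partial deletion or the heat treatment. The synthase, C1GALT1, is the potential survivor, perhaps because some folds unaided. Unlike the kidney signal, its product would go unseen, since software cannot assign a glycan it was never offered. We would lose glycopeptides and overstate homogeneity.

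Amend the search first. Minor core 1 can persist in COSMC knockouts and appear by mass spectrometry despite a negative ELISA. Not every laboratory finds it, so test your own material. Allow HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) on serine and threonine, including mixtures on one peptide. Confirm hits with the m/z 366.140 ion and localize them by electron-transfer fragmentation. If the reporter must lack core 1, use a C1GALT1 knockout and verify its product.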